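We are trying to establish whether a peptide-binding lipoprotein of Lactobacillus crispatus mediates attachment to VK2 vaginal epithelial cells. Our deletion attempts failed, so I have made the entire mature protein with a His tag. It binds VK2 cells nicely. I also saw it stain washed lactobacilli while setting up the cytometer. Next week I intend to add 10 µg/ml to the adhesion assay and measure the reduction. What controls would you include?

The staining of washed lactobacilli changes your experiment. A protein that binds both partners can couple them together, so you could see a tenfold rise in adhesion even if it is a true adhesin.

Make a shorter competitor first. Use the predicted fold to remove the N-terminal region while preserving the substrate-binding domain. Return to the cytometer and require clear VK2 binding with no signal on lactobacilli above antibody alone. If a little remains, shift the cut, because a little is enough to bridge.

Keep your mature protein as a comparison, and use an irrelevant tagged protein as the reference. Add each of the three with the bacteria for an hour at 0.1, 1 and 10 µg/ml, increasing further if the fragment is not saturating. With R as bacteria per cell over the reference value, inhibition is 100 × (1 − R) percent.

If the short form inhibits and the long form enhances, you have support for bridging and for a role in attachment. Without a mutant, say that the fragment blocks sites the bacteria use, since paralogs might bind there too.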